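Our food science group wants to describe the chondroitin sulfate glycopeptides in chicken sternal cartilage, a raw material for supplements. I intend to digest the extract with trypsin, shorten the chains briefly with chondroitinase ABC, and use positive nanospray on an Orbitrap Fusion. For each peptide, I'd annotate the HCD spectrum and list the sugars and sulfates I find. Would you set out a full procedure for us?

A list made straight from those spectra would understate the sulfation of your cartilage, because HCD causes extensive sulfate loss. The same run holds a better count in the precursor mass. With chains trimmed to 6–18 sugars, little is lost in Fusion nanospray compared with fragmentation, and precursors can retain about one sulfate per GalNAc.

First, enrich the tryptic digest on a strong anion exchanger and desalt it. Trim for 30 seconds using 10 mU of the enzyme in 50 μl of 55 mM ammonium acetate (pH 8.0).

Second, load a C18 nanoLC column with 0.2% formic acid in the solvents and apply 1.8 kV. Measure precursors from m/z 600 to 2000 at 120,000 resolution. Collect 30% and 40% HCD spectra of 2+ to 7+ ions at 30,000.

Third, search chicken proteins with 993.2809 + 379.1115k + 79.9568s Da on serine, entered as a neutral loss too. The term k counts disaccharides outside the linkage hexasaccharide, and s counts sulfates, capped at two for that hexasaccharide and k + 3 for longer chains. Set precursor tolerance to 5 ppm and fragment tolerance to 20 ppm. Work out chains exceeding 12 sugars yourself.

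Fourth, verify the peptide. You need three or more b/y ions, the m/z 214.09 and 362.11 markers, and the bare peptide or linker fragments.

Fifth, find the composition within 10 ppm of the precursor. An addition of 1991.3743 Da, for example, means ten sugars and three sulfates, however few appear in HCD. Make that two sulfates and a phosphate if a fragment sits 212.0086 Da above the peptide.

Finally, check whether your source trims the numbers, quoting them as minimums in the meantime. Compare elution profiles of precursors that differ by 79.9568 Da. A faint or resolved lighter peak lets you accept the counts. For a prominent coeluting one, repeat under softer source conditions. If its proportion is unmoved, keep your original counts. If it decreases, stay with the softer conditions and list the precursor counts they give.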